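When does agreement between two protocols mean anything? I've been reading about MC3T3-E1 bone precursor cells, which switch on a stress signal, Xbp1 splicing, for hours after transfer to a new dish. Detaching them with or without trypsin gives similar readings, both inflated. The signal follows cell spreading, perhaps through membrane tension.

Then there are cultured neurons. The push of an arriving electrode starts a calcium wave, and some nearby cells fire more readily for minutes. The wave comes whether the electrode holds its usual filling or plain bath fluid. In both examples, two versions agree because the provocation is common to them.

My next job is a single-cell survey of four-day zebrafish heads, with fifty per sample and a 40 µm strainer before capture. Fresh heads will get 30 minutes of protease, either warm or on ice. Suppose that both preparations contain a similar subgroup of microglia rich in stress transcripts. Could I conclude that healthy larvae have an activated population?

Again I would be varying one ingredient while keeping the upheaval. Temperature is my trypsin or electrode filling, and tearing cells from their neighbours is my replating or push. If that sets them off, both samples will show it, and I'll describe a population that the fish never had. The other fields can wait for recovery, but waiting won't put my cells back in a head. I need to know when the RNA was made.

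Larval cells do go on making heat shock transcripts on ice, as well as some specific to cold, so a match leaves the origin open. I'll digest in 10 mM 4-thiouridine, fix in 80% methanol, alkylate overnight with 10 mM iodoacetamide, and quench with DTT. An unlabeled digest will give background, and intact larvae labeled for 30 minutes will show which genes are rapidly renewed anyway. Then I'll drop molecules with two or more T-to-C conversions and recluster with unchanged settings. Survival of the subgroup wouldn't prove it native, since labeling is incomplete. If it merges, and its markers are barely labeled in intact larvae, I'll attribute it to dissociation.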